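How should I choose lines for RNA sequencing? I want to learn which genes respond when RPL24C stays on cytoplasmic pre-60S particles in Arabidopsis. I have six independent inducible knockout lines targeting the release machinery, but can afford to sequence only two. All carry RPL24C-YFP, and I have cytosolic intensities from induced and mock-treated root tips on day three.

Most people would pick the lines that brighten most, following yeast and human precedent. That could select your weakest knockouts, because Arabidopsis RPL24C-YFP starts strongly cytosolic and its total signal there falls during a block, even as particles retain it.

Cross in YFP-NOG1-1 in place of that reporter. It is normally nucleolar, and its release should depend on RPL24C removal. Shortlist lines whose background-subtracted cytosolic mean rises beyond control variation on day three, using unchanged microscope settings. Sequence two after proteomics confirms that their cytosolic 60S fractions are enriched for RPL24C, NOG1-1 and BUD20.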